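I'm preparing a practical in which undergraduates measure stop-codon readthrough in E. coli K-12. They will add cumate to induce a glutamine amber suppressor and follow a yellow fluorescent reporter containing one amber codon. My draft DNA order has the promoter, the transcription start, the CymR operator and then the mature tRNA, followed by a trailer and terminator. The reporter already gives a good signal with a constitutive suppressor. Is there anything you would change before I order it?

Yes, I would add a hammerhead ribozyme between the operator and the tRNA. Your draft leaves operator RNA attached to the suppressor and relies on RNase P to trim it. Such a fusion can be entirely inactive, giving your class dark cultures at every cumate concentration.

Keep the operator's position so that CymR still represses. Arrange for the hammerhead to cleave exactly before the first base of the mature tRNA, with no linker or cloning remnant between them. Its 5′ arm should base-pair with the first several bases of your glutamine tRNA. Retain the terminator and make sure the trailer is one the host can process.

Order your original design and a catalytically inactive hammerhead version as well. Before term, read fluorescence per optical density for all three, with and without cumate, beside your constitutive control. Inducible signal that appears only with the active hammerhead points to cleavage as the remedy.

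This approach has little testing behind it, so your pairing needs that rehearsal. Whether a native leader would also work is unknown.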